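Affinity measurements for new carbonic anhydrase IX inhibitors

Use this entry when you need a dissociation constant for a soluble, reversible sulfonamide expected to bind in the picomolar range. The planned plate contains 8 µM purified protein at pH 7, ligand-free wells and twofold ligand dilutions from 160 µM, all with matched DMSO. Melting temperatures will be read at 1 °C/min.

1. Inspect Tm beyond 1:1. Some such inhibitors plateau there, which whole-curve fitting mistakes for weaker binding.
2. If yours does, constrain the ligand-depletion model through only the ligand-free and 1:1 points for a provisional Kd.
3. Repeat near pH 5, with fresh ligand-free wells, to weaken binding until every point fits.
4. Multiply each Kd by the deprotonated sulfonamide fraction and the protonated zinc-bound water fraction, because this removes the pH dependence.
5. Accept agreement within about twofold. If the values disagree or the plateau remains, use an independent assay.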